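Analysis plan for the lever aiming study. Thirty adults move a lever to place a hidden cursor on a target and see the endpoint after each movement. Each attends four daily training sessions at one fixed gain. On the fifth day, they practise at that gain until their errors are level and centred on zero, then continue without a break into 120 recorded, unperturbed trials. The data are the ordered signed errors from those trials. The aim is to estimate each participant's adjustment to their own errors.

Errors in such a task arise from two sources, which are imperfect knowledge of the mapping and the ordinary variability of movement. When recording begins with an unfamiliar mapping, the first source produces a run of large errors of one sign. These dominate a whole-series regression and lower the estimated rate, so the analysis must then be confined to each person's steady state.

Here, participants have trained at the same gain for four days and have reached level, centred performance immediately before recording. Acquisition is over before the first recorded trial. We will therefore use the conventional regression on all 120 trials. Searching for a later window would remove no learning and could sacrifice precision.

The analysis will proceed as follows for each participant.

1. We will plot signed error against trial number as a routine check for recording faults and drift.
2. We will pair each error e[t] with the following change, e[t+1] − e[t], giving 119 pairs. If a trial is missing, we will drop the pairs that involve it and will not join trials across the gap.
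3. We will fit e[t+1] − e[t] = b0 + b1·e[t] by robust regression with bisquare weights, which limits the influence of occasional slips.
4. We will report −b1 as the adaptation rate, together with its 95% confidence interval and the number of pairs.
5. We will repeatedly shuffle the order of the errors, refit the model, and compare the observed rate with the shuffled distribution.

The last step is needed because the rate approximately equals one minus the lag-one autocorrelation. Independent errors yield a value near one even when nothing is corrected. We will accordingly interpret the rate as an index and make no claim about the literal fraction of each error removed, which would require an explicit noise model.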